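This method is for photographing the cut face of paraffin-embedded brain during serial sectioning, to build a volume for aligning histology with MRI. A natural way to exclude tissue buried in the translucent wax is to light and view the face at Brewster's angle through a polarizer. In human neocortex, however, exact alignment gives weak tissue contrast and prominent vertical stripes. Moving the light slightly off gives visibly better contrast and reverses the brightness order of gray and white matter. Moving it too far can erase the stripes but let buried tissue show through.

At Brewster's angle, the surface reflection is s-polarized. One possibility is that this reflection swamps light from the tissue until the lamp is offset. Alternatively, the offset may simply steer ordinary mirror glare away and reveal scattering from surface texture or shallow tissue, with no special role for Brewster's angle. The stripes may be blade marks. The adjustment is the same in any case.

Place the camera and light on opposite sides of the block, each 57° from the surface normal, which is arctan(n) for paraffin with a refractive index n of about 1.54. Set a linear polarizer in front of the lens to pass the s-polarized reflection. Keeping both camera and polarizer in place, raise the light a few degrees and aim it down at the block. Use the smallest offset that gives clear contrast without showing buried tissue. A tissue edge sloping under the wax is a useful place to look for show-through.

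Hold the lighting constant through the series. Identify gray and white matter by anatomy, and recheck any intensity thresholds whenever the light moves.

Stripes remain under offset lighting. One way to reduce them is to try both column normalization and Fourier masking, each with median filtering, and keep the cleaner result.

The contrast gain and reversal hold for formalin-fixed human neocortex in clear paraffin. Offset lighting also gives usable images of human hippocampus and of pig brain. For pig brain in white paraffin, photographing face-on loses detail and edge definition. For other organs, resin or frozen blocks, or whole brains, compare exact alignment with several raised positions on a spare face before committing a series, recalculating the angle for a different medium. Keep exact alignment there if it already shows the anatomy clearly.

For paraffin-embedded brain, default to keeping the polarizer, raising the light a few degrees and accepting some stripes.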